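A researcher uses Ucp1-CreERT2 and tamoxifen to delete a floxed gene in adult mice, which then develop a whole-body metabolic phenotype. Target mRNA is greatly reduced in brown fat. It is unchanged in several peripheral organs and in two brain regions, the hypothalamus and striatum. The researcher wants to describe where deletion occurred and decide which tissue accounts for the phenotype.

Question 1: Do these measurements exclude deletion in the brain?

Answer: They do not. This driver can recombine in a small fraction of choroid plexus cells while both regions appear normal. Unsampled structures go unseen, and rare cells are diluted in bulk RNA, so even an expanded panel can miss them.

Question 2: What should come before further PCR?

Answer: The researcher should cross the same driver to Rosa26-tdTomato under matching age, induction and temperature conditions, with Cre-negative and uninduced controls. A broad fluorescence survey, including sections through intact choroid plexus, reveals candidate sites. Each is then dissected separately and tested for the recombined target allele. If an extra site could explain the phenotype, local deletion or a second driver is needed.

Question 3: What can be reported in the meantime?

Answer: The report should confine its claim to the sampled tissues and name the choroid plexus as an unexamined site of known reporter recombination. Support for that exception is scant and proves no target loss. It matters little if the gene is not expressed there.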